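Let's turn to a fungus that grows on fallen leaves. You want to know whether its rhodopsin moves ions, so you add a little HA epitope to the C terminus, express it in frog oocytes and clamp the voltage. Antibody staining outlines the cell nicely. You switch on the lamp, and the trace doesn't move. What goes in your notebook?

Write "undetermined." Even a tiny tag on that end can abolish a rhodopsin's photocurrent, just as a fluorescent protein can, and staining cannot show activity. Before calling it negative, record two more versions in the same batch of oocytes. Leave one untagged. Because that one may travel poorly to the surface, give the other an N-terminal targeting leader from the gastric H+/K+-ATPase β-subunit, and put the Kir2.1 trafficking signal between rhodopsin and tag. Many rhodopsins tolerate tags, and this remedy has narrow support, so let those recordings tell you about yours.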